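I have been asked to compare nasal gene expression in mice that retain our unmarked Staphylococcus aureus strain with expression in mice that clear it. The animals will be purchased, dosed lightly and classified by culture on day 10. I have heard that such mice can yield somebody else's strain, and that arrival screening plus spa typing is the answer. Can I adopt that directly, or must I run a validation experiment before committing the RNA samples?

I can adopt it directly. Comparing recovered colonies with verified stock reveals a spa mismatch wherever the other strain came from. Species tests cannot do that, and multilocus sequence typing can miss it, so my "retained" group could otherwise include mice with no detectable inoculum.

I will take nasal and fecal cultures from every shipment before dosing, freeze the isolates and some inoculum, and keep sham-inoculated shipment mates in their own cages. Then I will sequence the spa repeats of the stock, saved samples, any control isolates and 14 random day 10 colonies per mouse. A resident with my spa type would escape this test, so a shared type or unknown baseline calls for whole-genome comparison.

Removing carrier cages is less certain. It is worth trying, since residents are the likely obstacle to colonization, but screening can miss them and exclusion does not guarantee that my strain will establish.

I will start without a pilot. Mice enter the "retained" group only with matching colonies of a type absent at baseline and in controls, and those yielding other strains will be analyzed separately.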